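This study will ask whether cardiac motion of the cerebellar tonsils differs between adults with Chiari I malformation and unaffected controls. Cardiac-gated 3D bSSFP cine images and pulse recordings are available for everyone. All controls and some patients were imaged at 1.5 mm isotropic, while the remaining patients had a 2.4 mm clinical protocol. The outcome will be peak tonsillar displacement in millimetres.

The primary analysis will apply phase-based optical flow to the 1.5 mm scans only. Voxels exceeding about 1.8 mm can raise estimated displacement even when matrix and physical smoothing agree. Since only patients have such scans, including them could mimic disease. Motion is inferred from intensity, so partial volume with cerebrospinal fluid cannot be counted on to dampen it. Support for this bias is qualitative and its mechanism unproven, so we will apply no correction factor.

Volunteers will undergo each protocol twice. The 2.4 mm data will remain separate unless differences between protocols fall within scan-rescan variability.

Processing will follow these steps.

1. We will pad images to a shared matrix, because its size determines the filters. Image padding preserves voxel spacing, whereas k-space padding changes it.
2. A six-orientation complex steerable pyramid will decompose each frame into responses R, with amplitude A and phase φ.
3. We will concatenate five copies of the cycle and retain cardiac harmonics one to four in the phase changes Δφ.
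4. We will calculate ∇φ = Im(conj(R)∇R)/A², demodulating R before numerical differentiation and restoring the carrier term analytically.
5. Displacement u will minimize Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels and a Gaussian window W, initially with σ = 6 mm, or four voxels. Multiplying u by 1.5 will give millimetres.
6. We will amplify each level and temporal band separately, keep those with coherent motion, and widen σ until the field stabilizes. Settings will then be frozen for all participants.

Quality control will cover heart rate and global flicker in the raw cine, as either can affect amplitude. Structures moving over 1.5 voxels, such as the basilar artery, will be masked because the linear approximation fails there. Amplitudes will be checked against DENSE in the volunteers and reported as apparent displacement.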